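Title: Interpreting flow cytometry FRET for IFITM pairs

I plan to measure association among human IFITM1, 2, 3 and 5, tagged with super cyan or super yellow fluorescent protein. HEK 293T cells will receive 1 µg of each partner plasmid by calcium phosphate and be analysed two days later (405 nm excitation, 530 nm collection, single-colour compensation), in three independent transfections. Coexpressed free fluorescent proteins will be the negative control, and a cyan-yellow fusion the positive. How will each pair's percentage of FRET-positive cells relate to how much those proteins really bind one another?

I start with what the detector sees: yellow emission after cyan excitation, which, once bleed-through is subtracted, means that donors have acceptors within roughly 10 nm. Binding can put them there, but so can crowding.

What would I see if IFITMs did not bind at all? They would still be confined to membranes, and two days after this transfection they would be abundant in the plasma membrane and endosomal compartments. With a Förster radius near 5 nm, roughly a thousand to a few thousand acceptors per square micrometre gives measurable bystander transfer. A million molecules spread over a few thousand square micrometres already approaches that, and local concentration adds more. That is a realistic range for strongly expressing 293T cells. Free fluorescent proteins spread through the cell volume and stay much farther apart, so they set too low a threshold, while the tandem only shows that FRET is detectable.

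Could real binding also be hidden? Unfavourable tag geometry or too few acceptors per donor could do that. Localization matters as well, since IFITM1 and IFITM5 favour the cell surface, while IFITM2 and IFITM3 are more endosomal. Because percent positive counts cells crossing a threshold, these differences in density and overlap could readily reorder the pairs.

I therefore expect the percentages to overstate binding, with substantial positives possible even for nonbinding pairs that share a membrane, and I would not use them to rank affinity. I would add unrelated membrane-anchored controls matched for location and expression, titrate the plasmids down, and plot donor-normalized FRET against acceptor level. Specific association should exceed those controls at low density, tend to saturate, and be competed by untagged partner but not by an unrelated membrane protein.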